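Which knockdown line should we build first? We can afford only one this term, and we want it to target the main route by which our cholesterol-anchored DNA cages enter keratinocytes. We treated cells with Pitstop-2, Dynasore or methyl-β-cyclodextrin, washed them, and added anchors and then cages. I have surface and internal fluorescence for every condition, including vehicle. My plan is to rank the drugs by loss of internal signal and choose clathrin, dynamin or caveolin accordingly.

Look at your surface data before ordering anything. Inhibitor pretreatment can lower attachment as well as uptake, synthetic anchors included, so your winner might simply be the drug that left the fewest cages bound. Cyclodextrin is a particular concern, as it may disrupt cholesterol anchoring and send you after caveolin for nothing.

Using per-cell values minus background, work out S = drug surface / vehicle surface and I = drug internal / vehicle internal. Expect both to be under one. Shortlist drugs whose I is much smaller than their S, since matching declines could reflect attachment alone.

Don't rank strictly by I/S, as uptake and binding aren't proportional. Run a cage dilution series on vehicle cells in the same buffer, plot internal against surface signal, and favour the drug that falls clearly below the curve while leaving cells healthy. Confirm it with click-anchored cages, unanchored cages and a 4 °C binding assay.

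This effect has not been widely tested, but your existing surface values will show whether keratinocytes share it.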